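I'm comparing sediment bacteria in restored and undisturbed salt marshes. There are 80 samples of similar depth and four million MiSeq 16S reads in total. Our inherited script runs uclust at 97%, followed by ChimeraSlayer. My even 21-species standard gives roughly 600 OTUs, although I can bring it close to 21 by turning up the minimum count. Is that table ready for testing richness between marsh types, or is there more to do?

Go back to the reads. Your standard tolerates a high minimum because all 21 species are abundant. Sediment is full of rare organisms that the same minimum would delete. The biggest improvement will probably come from replacing uclust.

1. Take out PhiX and anything else that isn't 16S before clustering and chimera checking.

2. Delete OTUs with just one or two reads in the whole table.

3. Set a provisional minimum summed count of 0.00005 × total reads, which is 200 if four million remain. With 80 equally deep samples, an OTU unique to one already needs 0.4% of its reads.

4. Mask the marsh labels and list OTUs retained in each sample and the standard at, say, 50, 100, 200, 400 and 800 reads. Stay at 200, or go lower if you are losing credible OTUs abundant at a few sites. Don't go higher just to reach 21.

5. Check that all 21 species were recovered, then align the extras to their references piece by piece. Mosaics are evidence of chimeras, which can slip through when their parents are close relatives or number more than two. Matches to other libraries point towards contamination.

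6. If the standard is still several times too rich, investigate contamination and rerun everything through UPARSE, mothur or a denoiser. These usually leave a handful to a dozen or so extras where uclust can leave hundreds. Leftovers after UPARSE are often cross-contamination.

7. Be wary of trace detections. Estimate leakage from the fraction of foreign reads in your standard, since no whole-table minimum removes reads leaking from abundant OTUs.

8. Rarefy to one depth and test marsh type at each cutoff. Report relative richness among samples sharing primers, platform and processing.

The 0.005% default is a convention, and labs disagree about whether it is enough. You can check by resequencing the standard and replicate sediments across runs. Harsher filtering may improve repeatability while sacrificing real taxa.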